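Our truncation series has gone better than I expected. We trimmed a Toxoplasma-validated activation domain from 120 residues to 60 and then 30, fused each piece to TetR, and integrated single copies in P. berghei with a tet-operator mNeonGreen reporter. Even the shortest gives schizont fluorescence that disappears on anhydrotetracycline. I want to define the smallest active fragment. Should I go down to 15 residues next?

First make the zero-residue version: TetR alone, single copy, with matching locus, promoters and reporter. TetR can produce drug-repressible expression by itself in P. berghei, so you could keep trimming without ever losing signal. Even your full-length domain may be inactive here, despite working in Toxoplasma.

Check that protein levels are similar, then measure untreated schizonts. Score each piece's mean fluorescence as (fragment fusion − wild type) / (TetR-only − wild type). Your smallest active fragment is the shortest that significantly outperforms TetR-only in independent experiments.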